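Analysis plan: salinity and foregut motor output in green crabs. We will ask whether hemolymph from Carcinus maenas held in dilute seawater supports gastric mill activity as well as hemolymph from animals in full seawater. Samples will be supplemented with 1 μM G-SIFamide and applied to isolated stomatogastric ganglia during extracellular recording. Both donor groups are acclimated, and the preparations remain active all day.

Each ganglion will be randomized to one salinity group and contribute only its first peptide-in-hemolymph response. In Cancer borealis, one such exposure suppresses gastric mill activation for hours while sparing pyloric acceleration, so a paired design could pass its recovery check and still mislead. We will compare the fraction of rhythmic segments between ganglia, recognizing the rhythm by inferior cardiac bursts lasting at least one second alongside gastric activity, without demanding strict alternation. Neither this marker nor the suppression is established here. We will verify the marker, and consider pairing only if our strongest treatment reproduces its gastric response after washing in a pilot.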